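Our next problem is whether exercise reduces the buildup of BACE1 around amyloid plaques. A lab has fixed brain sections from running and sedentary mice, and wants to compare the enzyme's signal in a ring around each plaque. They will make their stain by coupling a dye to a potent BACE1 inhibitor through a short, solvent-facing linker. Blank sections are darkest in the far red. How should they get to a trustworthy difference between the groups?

Most people would attach Alexa647 and start measuring rings. But the dye is part of the ligand, even on that linker, and can shift potency a hundredfold. If binding fails, both groups show background, and exercise appears to do nothing.

Start instead with Alexa488. The evidence for this preference is narrow, so check the conjugate's potency against the parent. Then require staining in fixed sections that disappears with about 2 µM unlabeled inhibitor and in knockout tissue. Live-cell staining cannot establish this. Only then compare ring intensities, mouse by mouse.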